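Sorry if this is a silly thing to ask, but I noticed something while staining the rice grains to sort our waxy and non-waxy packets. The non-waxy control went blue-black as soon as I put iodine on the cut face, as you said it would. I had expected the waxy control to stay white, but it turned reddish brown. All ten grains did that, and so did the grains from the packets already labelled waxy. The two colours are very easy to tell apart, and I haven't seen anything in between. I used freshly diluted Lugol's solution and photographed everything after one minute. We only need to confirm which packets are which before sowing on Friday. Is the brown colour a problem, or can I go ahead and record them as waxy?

Go ahead and record them as waxy. Reddish brown is exactly what waxy rice should give with iodine.

The blue-black colour comes from amylose, whose long chains hold iodine in a strongly coloured complex. Waxy grains have little or no amylose, but they are still full of amylopectin, whose shorter branches bind iodine weakly and turn reddish brown. Your packets match the waxy control, with nothing in between, so there is no need to repeat the test.

Note the colour beside each packet number and keep the photographs with that record, since the stain fades. Then sow uncut grains from those packets on Friday as planned.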